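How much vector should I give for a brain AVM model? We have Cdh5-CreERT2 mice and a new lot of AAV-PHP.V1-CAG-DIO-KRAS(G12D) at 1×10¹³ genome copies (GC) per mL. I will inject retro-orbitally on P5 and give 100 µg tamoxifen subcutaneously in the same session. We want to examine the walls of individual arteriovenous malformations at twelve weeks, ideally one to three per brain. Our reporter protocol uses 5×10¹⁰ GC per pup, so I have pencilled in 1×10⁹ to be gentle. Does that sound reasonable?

Most people would cut their reporter dose as you have, but 1×10⁹ GC is still about thirty times too much. Expect nearly 60 lesions per brain and early deaths. Reporter doses are meant to reach as many cells as possible, whereas a few malformations need only rare initiating events.

Work backwards from the count you want: dose ≈ mean lesions × 1.6×10⁷ GC. For two lesions, that is **about 3×10⁷ GC per pup**, which allows survival to adulthood.

Dilute your stock 1:100 and then 1:10 in PBS with 0.001% Pluronic F-68. Mix three parts of that with seven parts diluent to reach 3×10⁹ GC/mL, and inject 10 µL.

The conversion rests on little evidence and titres differ between facilities, so pilot your lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC. Record survival to twelve weeks and search whole brains, since lesions may be only 300–500 µm across. Breed extra pups, because about one brain in seven should have none. Recalibrate if you change the injection age, capsid, promoter or mouse background.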